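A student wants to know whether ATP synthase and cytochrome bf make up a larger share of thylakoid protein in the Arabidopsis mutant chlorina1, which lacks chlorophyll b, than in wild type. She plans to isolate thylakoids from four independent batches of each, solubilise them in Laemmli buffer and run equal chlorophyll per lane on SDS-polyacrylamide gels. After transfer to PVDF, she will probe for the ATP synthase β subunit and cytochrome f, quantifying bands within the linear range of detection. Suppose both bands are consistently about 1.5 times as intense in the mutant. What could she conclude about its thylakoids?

With equal chlorophyll in each lane, band intensity measures the amount of a subunit per unit of chlorophyll. Her question concerns the amount per unit of thylakoid protein. The two comparisons agree only if mutant and wild type have the same ratio of protein to chlorophyll, so it matters whether the mutation could shift that ratio by anything approaching 1.5-fold.

It could. Without chlorophyll b, much of the light-harvesting antenna, especially LHCII, fails to accumulate. These proteins are very rich in pigment and hold roughly half or more of the chlorophyll in wild-type thylakoids, so losing them removes proportionally more chlorophyll than protein. She must then load more mutant protein to match the chlorophyll.

As a rough illustration, if the membranes lost half their chlorophyll and a quarter of their protein, each mutant lane would contain 0.75/0.5, or 1.5 times, as much protein. A subunit making up exactly the same share of protein in both genotypes would give the result she sees. The similar increase in two separate complexes is also what unequal loading would produce. Four batches and linear detection make the measurement reliable, but every batch carries the same bias.

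Some real enrichment is plausible, since removing antenna protein raises the share of whatever remains, but these blots cannot separate that from loading. She should measure protein per chlorophyll in each preparation, using a detergent-compatible assay after removing the pigments, and divide the 1.5 by the mutant-to-wild-type ratio of those values. Alternatively, she could rerun equal protein per lane and verify it with a total-protein stain.

She can conclude that the mutant has about 1.5 times as much ATP synthase β subunit and cytochrome f per chlorophyll. She cannot yet conclude that either complex makes up a larger share of its thylakoid protein.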